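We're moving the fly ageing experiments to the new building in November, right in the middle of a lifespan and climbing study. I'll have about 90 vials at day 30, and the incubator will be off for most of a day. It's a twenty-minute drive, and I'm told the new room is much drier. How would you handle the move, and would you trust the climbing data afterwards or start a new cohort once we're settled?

I'd move them and finish the lifespan study, but run a new cohort for any climbing result you intend to publish. Survival comparisons usually tolerate a brief disturbance shared by all groups. Climbing is more sensitive to temperature, humidity and lighting, and the room change will be confounded with age. If you haven't started yet and can wait, begin after the move.

Flip onto fresh food a day or two beforehand, without CO2. Pack the vials upright in insulated boxes, with genotypes mixed, a temperature logger and gel packs equilibrated to your rearing temperature. Warm the car first and keep the boxes away from its heater. The flies can then wait somewhere temperature-stable, on their usual light schedule, until the incubator holds its set point. Better still, borrow one that's already running. Refrigerated incubators may need to stand for up to 24 hours if tilted, and the light timer may reset.

The dry room is the bigger lasting risk, because food shrinks and old flies dehydrate easily. Log its humidity now and match your current incubator conditions, typically around 60%, using water trays if necessary. Flip every two days and watch for food pulling away from the walls. The climbing bench may need a humidifier too.

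Test climbing two or three days before the move, then allow at least three days' recovery before testing again with the same apparatus and lighting, at the same time of day. Include a fresh batch of week-old controls on each occasion. If they score similarly in both buildings, I'd be fairly comfortable with the later data. If they shift, compare genotypes within each session and don't fit one decline curve across the move.

Count deaths just before packing and again the next morning. Censor escapes and obvious accidents, but keep unexplained deaths in the analysis and report the move in your methods. I'd only abandon the cohort after a substantial temperature excursion or a clear spike in deaths.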